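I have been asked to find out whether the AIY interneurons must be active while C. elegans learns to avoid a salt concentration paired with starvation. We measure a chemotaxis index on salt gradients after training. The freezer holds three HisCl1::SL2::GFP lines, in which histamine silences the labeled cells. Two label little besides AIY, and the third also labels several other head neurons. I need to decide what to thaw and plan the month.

Most people would thaw the cleanest line and stop there. But if other neurons can cover for AIY, those worms will learn normally, and I will dismiss a cell that contributes. The broad line may silence the backups too, so I should keep it and work by subtraction.

First I will score how often each neuron is labeled in each line, making sure that AIY is reliable. Then I will cross training or mock training with 0 or 10 mM histamine, wash three times, and assay without histamine. The test is the training-by-histamine interaction in a two-way ANOVA. Learning must be normal without the drug, and chemotaxis normal after the drug alone.

If the broad line fails to learn, the deciding experiment is to give it AIY back. I will inject sense and antisense HisCl1 plasmids at equal concentrations, under a second promoter that overlaps the first in AIY. The other cells should still fall silent. If learning returns on histamine, AIY is implicated.

Double-stranded RNA can spread, so I will target GFP with that same promoter and check that only AIY goes dark. Faint cells will remain uncertain.

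I will also run the narrow lines, alone and combined, setting aside any combination that learns poorly without histamine. Normal learning there, together with rescue in the broad line, would suggest redundancy, although the narrow lines might just silence less well. Finally, I will cross-check with unc-103(gf), remembering that chronic silencing cannot tell me when activity matters and may reach cells I cannot see.

The support for this plan comes from AIA and butanone, so my own assays must show whether it carries over to salt. At best I can claim a circuit that includes AIY, with its partners still unknown.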